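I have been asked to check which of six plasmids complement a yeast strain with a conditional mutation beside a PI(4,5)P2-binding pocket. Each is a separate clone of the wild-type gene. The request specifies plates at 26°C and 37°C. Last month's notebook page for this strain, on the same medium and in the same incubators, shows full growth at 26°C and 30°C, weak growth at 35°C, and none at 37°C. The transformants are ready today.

This strain already has a full temperature profile, and its growth declines steadily to nothing at 37°C. A mutation beside a lipid pocket would otherwise make me pause. Such alleles can fail at 35°C and recover at 37°C, possibly because heat raises PI(4,5)P2, so the hottest plate can mislead when I am screening unknown mutants or working with a changed construct.

Here there is no recovery to worry about. The allele, background, medium, and incubators match the notebook, and 37°C is where the strain grows worst. I am only asking whether a wild-type copy restores growth there. A 35°C plate would give me more background without helping that decision.

I will use the two temperatures requested. I will spot serial dilutions of the six transformants beside an empty-vector transformant and a wild-type control, then score them after two days. Everything should grow at 26°C. I will call a plasmid complementing if it restores growth at 37°C while the empty vector does not.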